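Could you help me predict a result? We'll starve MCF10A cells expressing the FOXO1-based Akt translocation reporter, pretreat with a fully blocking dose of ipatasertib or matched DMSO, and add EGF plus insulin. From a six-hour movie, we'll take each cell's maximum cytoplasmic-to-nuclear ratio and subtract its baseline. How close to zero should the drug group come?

Solvent effects needn't trouble you, since the DMSO is matched. However, a maximum picks out the highest moment whatever produced it. Just after a stimulus that acts through many routes, that moment may owe something to routes you never meant to measure. Subtracting a baseline won't help, because their contribution arrives with the stimulus.

In your inhibited cells, the maximum will tend to land on an early burst of export, probably driven by kinases other than Akt. Expect scores above zero, which would make a working drug seem weak.

After EGF plus insulin, the reporter in starved MCF10A cells takes about an hour to become Akt-specific. Inhibited traces climb, fall back, and then remain low. Replace the maximum with each cell's median over 90–360 minutes, minus its median over the 30–60 minutes before stimulation. Validate that window by adding MK2206 wells and unstimulated wells. With either drug, the new score should be near or below the unstimulated one.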